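Dear colleague,

Even with a chemical block on its end, a template can still catch a jumping reverse transcriptase. People measuring jumps to a different, intended template therefore find unwanted products at just the length they expected. Counting the whole band overstates the intended reaction, and it takes sequencing to apportion it.

The protease SPRTN teaches the converse. It can clip so little from histone H1 that cut and uncut protein run together, and a working reaction looks dead. A dye on the clipped tip exposes the cut. In both cases, one band conceals two chemical histories. Now to your plan.

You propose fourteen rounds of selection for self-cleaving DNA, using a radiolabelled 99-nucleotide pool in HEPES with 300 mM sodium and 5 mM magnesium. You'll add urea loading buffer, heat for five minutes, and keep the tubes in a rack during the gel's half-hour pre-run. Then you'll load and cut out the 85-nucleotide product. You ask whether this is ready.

Your razor also chooses by distance travelled, and will take every species that gets that far. As with the unwanted jumps, you would overcount success. Worse, you would breed from the mistakes, and could finish with no catalyst.

The particular culprit is something you simply have to know. With salt present, intact guanine-rich strands refold within minutes of cooling, even in urea, and can run with the product. Your half hour is ample.

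Please add EDTA at twice the magnesium concentration, precipitate with ethanol, and wash with 70% ethanol. Dissolve in 7 M urea and EDTA without added salt. Finish the pre-run first, then heat at 90 °C for five minutes and load immediately. When a band emerges, borrow the histone trick and give the small end its own label. Believe in cleavage when you see both pieces separately.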